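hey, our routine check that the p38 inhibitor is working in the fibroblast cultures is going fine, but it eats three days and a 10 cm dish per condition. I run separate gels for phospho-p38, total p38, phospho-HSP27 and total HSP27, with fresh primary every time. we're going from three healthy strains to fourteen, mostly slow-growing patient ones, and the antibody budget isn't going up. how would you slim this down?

I'd drop both p38 blots and measure total MK2, phospho-HSP27 and total HSP27 on one membrane, using cells from 12-well plates. MK2 is p38's direct substrate, and losing its upper, activated band tells you the inhibitor worked, whereas phospho-p38 can stay level or rise with many inhibitors. Keep spare lysate in case you want to compare p38 between strains later.

MK2 is worth the extra antibody because other kinases can phosphorylate HSP27. In Rothmund-Thomson fibroblasts grown in SB203580, phospho-HSP27 can persist with p38 blocked. Your patient strains may not do this, but check each against MK2 once before relying on HSP27 alone. If the upper band goes and phospho-HSP27 stays, trust MK2 and don't raise the dose.

Keep your treatment as it is and lyse each well, while still growing, directly in 50 to 60 µL of 1x sample buffer. Heat, shear if stringy, and load about 15 µL. You can skip the protein assay because you're taking a ratio within each lane. Use six-well plates for any strains that give too little signal. Fourteen strains with and without drug fit on two 15-well gels with ladders, though you'll need a third if you include extra controls. Freeze lysates as the slow growers come ready, and keep each strain's samples on the same gel.

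Take a Ponceau image and cut strips at roughly 20 to 37 kDa for HSP27 and 37 to 60 kDa for MK2. Each needs just 1 to 2 mL of antibody in a sealed pouch. With a fluorescence imager, incubate rabbit phospho-HSP27 and mouse total HSP27 together and read them in two colours. With ECL only, probe phospho first, then strip and reprobe for total.

Reuse the primaries too. In 5% BSA/TBST with 0.02% azide at 4°C, they commonly last three to five rounds. Keep azide out of HRP secondaries, and run an aliquot of one control lysate with each batch so you notice fading. Running and transferring on harvest day, with primary overnight, gets you a two-colour result the next morning.

Before switching, run the small version alongside your current method on the three healthy strains and check that the percentage inhibition agrees. Resolve 45 to 50 kDa well and locate the upper MK2 band with anisomycin-treated cells, since a vehicle lane without a doublet is inconclusive. If you later need dose responses, a 96-well in-cell Western saves more cells in strains where phospho-HSP27 tracks MK2, but for a yes-or-no check it probably isn't worth the setup.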